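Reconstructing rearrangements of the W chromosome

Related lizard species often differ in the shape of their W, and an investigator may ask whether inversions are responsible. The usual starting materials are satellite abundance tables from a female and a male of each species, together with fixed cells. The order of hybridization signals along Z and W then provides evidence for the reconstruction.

Comparing order requires landmarks shared by Z and W, which selection by female/male ratio readily discards. Relocating a block leaves its abundance unchanged, and autosomal copies conceal real enrichment. Conversely, autosomal polymorphism can generate the largest ratio and a large absolute excess.

Devote about half the panel to highly and moderately abundant satellites irrespective of bias. Draw the rest from biased families in descending abundance, retaining rare ones with at least twofold female enrichment or no male reads as potential W identifiers. Before inferring inversions, orient the arms by two-color FISH and confirm positions in several individuals of each sex.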